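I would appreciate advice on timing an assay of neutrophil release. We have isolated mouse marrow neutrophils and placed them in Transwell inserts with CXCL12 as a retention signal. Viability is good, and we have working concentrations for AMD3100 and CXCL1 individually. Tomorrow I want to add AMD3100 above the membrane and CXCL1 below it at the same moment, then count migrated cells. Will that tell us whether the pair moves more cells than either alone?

Yes, add them together, alongside vehicle and single-agent wells, and compare counts after equal incubations.

Timing becomes a safety issue in living mice, where simultaneous AMD3100 at 5 mg/kg and intravenous CXCL1 at 40 µg/kg can kill rapidly, while giving AMD3100 20 minutes ahead has been tolerated. That evidence is limited and inconsistent across labs, so check it with a small, monitored, staggered pilot if you move into animals.

Your drugs go onto isolated cells, so no animal is exposed. Proceed as planned, with your routine viability check.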